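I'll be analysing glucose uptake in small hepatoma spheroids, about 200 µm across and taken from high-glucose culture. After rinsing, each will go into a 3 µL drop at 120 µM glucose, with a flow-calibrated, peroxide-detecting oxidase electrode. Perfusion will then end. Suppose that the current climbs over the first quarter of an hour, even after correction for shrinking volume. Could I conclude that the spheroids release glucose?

That interpretation treats a stand-in as though it were the analyte, just when the stand-in has lost its main exit. Anything produced faster than it is removed will increase, even while the material it comes from is decreasing.

The electrode sees hydrogen peroxide, and the enzyme goes on making it after perfusion ends. A rising trace is therefore compatible with falling glucose. I could report release from tissue that is really consuming it.

I need to measure peroxide accumulation on this rig, since it overwhelms direct calibration on some and is slight on others. I'll ask for tissue-free drops and an enzyme-free, hydrogel-coated electrode in every drop. A corrected rise without tissue can't be secretion, and a substantial enzyme-free current would point to peroxide.

In that event I'll need hours of data and a separately measured peroxide clearance constant, so that I can fit both species to the corrected current and extract the glucose depletion rate. Traces that rise at first can yield complex exponents, whose real parts I'd treat as rough rates only. I'd claim release only if an assay of harvested drops showed that they had gained glucose.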